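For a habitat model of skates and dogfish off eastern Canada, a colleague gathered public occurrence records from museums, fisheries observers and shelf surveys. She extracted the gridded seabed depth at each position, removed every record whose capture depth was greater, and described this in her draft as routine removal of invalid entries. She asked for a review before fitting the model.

Restore those entries first. These fish are caught near the bottom, so slight mismatches could disqualify sound records. In pooled data, this rule can discard about half the records with depths, predominantly on the shelf, and leave very few classed as benthic. Flag pixel failures instead. Separately, exclude captures reported beyond 500 m but mapped inside that contour, which should remove under one percent, and publish both totals. The effect has not appeared consistently everywhere, so count and map your own failures before modelling.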